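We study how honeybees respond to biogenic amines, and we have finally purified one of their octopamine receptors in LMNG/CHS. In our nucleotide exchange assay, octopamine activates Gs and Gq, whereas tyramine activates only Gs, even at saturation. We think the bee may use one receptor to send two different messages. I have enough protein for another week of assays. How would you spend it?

The customary choice is more replicates and positive controls, but these would all share the same micelles. Even LMNG/CHS can silence a single ligand and G protein pairing in an otherwise responsive receptor.

Spend the protein on a lipid comparison, since nobody can assume how a bee receptor will behave. Move half into bicelles, then measure Gs and Gq with buffer, each amine and both amines in each environment, against that environment's own baseline. If tyramine now activates Gq, the gap depended on the surroundings. Propose two messages only if it persists in lipid and then in cells.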